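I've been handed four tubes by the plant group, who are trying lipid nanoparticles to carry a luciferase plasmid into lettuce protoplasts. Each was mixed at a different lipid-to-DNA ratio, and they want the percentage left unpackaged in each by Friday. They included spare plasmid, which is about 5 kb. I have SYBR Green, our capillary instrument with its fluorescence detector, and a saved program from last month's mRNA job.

That saved program is tempting, but it uses bare silica, positive voltage and pressure. Intact DNA particles stain too, and under those conditions they reach the window together with loose plasmid. All four tubes could look fully packaged whatever they contain, or I could count particle signal as free DNA. What I need above all is negative polarity with electroosmotic flow suppressed, which puts loose plasmid well in front.

My setup will be as follows.

1. I'll rinse the silica capillary (50 µm, 40 cm overall, 30 cm to the window) with dynamic neutral coating for a minute, skipping NaOH.
2. I'll load 25 mM Tris, pH 8.0, with SYBR Green at 1:10,000.
3. Each intact sample gets 10% by volume of 1:100 dye, then a 10-second injection at 1 psi.
4. I'll run at −10 kV plus 0.6 psi forward, with 488 nm excitation and 520 nm detection.

Plasmid should appear at about 2–3 minutes, followed by particles at 4–7.5. Poor spacing would send me back to the ratio of voltage to pressure.

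Support for this is narrow and concerns a plasmid of about 3 kb, so I must prove the peak for ours. Does it rise in proportion to a plasmid spike? Does it gain signal when I break the particles? For that I'll try 10–50% propanol, ten minutes at room temperature before adding dye, and settle where release levels off. Triton micelles could interfere.

Packaged DNA is shielded, so raw area percentages would overstate what is free. I need plasmid standards matched to both the intact and propanol matrices. After dilution corrections, percent free is 100 × the intact aliquot's free concentration / the disrupted aliquot's total concentration.

Before reporting, I'll check linearity, recovery and detection limits, and note that "free" may include external DNA–lipid complexes.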